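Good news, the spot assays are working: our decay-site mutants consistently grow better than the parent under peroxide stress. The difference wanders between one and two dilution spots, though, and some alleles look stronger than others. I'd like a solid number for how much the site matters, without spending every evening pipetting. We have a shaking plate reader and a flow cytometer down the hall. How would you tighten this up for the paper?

I'd use competition assays on the flow cytometer. Mutant and reference share the same peroxide in the same well, which cancels much of the variation, and you get a fitness difference with a confidence interval. Wandering by one spot is normal for such a coarse assay.

Integrate a constitutive fluorescent marker at a neutral locus in the parent and compete each unlabeled mutant against it. Include unlabeled parent against labeled parent to measure the marker's cost. First, use the plate reader for one dose series, roughly 0.25 to 4 mM peroxide if this is budding yeast, and choose a dose that clearly slows the parent but lets it recover. Include the mutants, since the site's contribution can change with dose.

Mix log-phase cultures 1:1, start at an OD600 of about 0.05, and grow with and without peroxide in a deep-well plate. Dilute about 1:100 into fresh medium daily for three days, counting 20,000 to 50,000 single cells at the start and at each transfer. Use a viability dye to exclude dead cells, which can lose fluorescence and pass for mutants. Make peroxide dilutions fresh and match starting densities carefully, because cells consume it and density changes the effective dose.

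The slope of ln(mutant/reference) against generations gives the selection coefficient. Subtract the marker control, then report the difference between stressed and unstressed cultures with a 95% confidence interval. Use three independent isolates per allele on three days, treating replicate wells as technical repeats. Rank alleles only if their differences exceed the variation among isolates. If they do, check their RNA levels, since a stronger allele may block decay more completely or have a side effect. A weaker recoded allele may also have gained a splice acceptor (CAG or TAG), which can divert RNA into decay if there is a usable donor upstream. If the sequence suggests this, check for new junctions by RT-PCR and take your number from an allele without them, such as a small in-frame deletion that preserves protein function.

If you'd rather avoid building a strain, plate reader curves will do for an effect this visible. Randomize positions, fill edge wells with medium, and measure lag as well as growth rate, because peroxide often mainly delays growth. If the advantage disappears in liquid, count colonies on peroxide and control plates instead. Keep one good spot image for the figure.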